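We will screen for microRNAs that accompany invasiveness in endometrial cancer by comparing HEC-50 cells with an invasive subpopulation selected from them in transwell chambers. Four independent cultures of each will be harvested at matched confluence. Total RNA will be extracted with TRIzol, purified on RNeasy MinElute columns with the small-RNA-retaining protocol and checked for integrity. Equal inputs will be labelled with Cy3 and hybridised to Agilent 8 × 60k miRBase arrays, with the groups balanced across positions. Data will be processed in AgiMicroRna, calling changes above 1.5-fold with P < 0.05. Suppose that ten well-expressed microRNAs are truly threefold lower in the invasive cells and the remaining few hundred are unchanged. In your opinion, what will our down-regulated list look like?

Agilent arrays measure directly end-labelled microRNAs, with several replicate features for each, so well-expressed species are generally measured precisely. The purification protocol retains small RNAs, and normalisation should work well because only ten of a few hundred change.

One possible source of false decreases is TRIzol extraction, which can lose structured, low-GC microRNAs when very few cells are used. That would require one group to supply much less material than the other. These are established cultures harvested at matched confluence and processed identically, so recovery should be similar in both.

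A threefold decrease is about 1.6 log2 units, against a cutoff of 0.58. Assuming a rough between-culture standard deviation of 0.2–0.3 log2 units, four cultures per group give a standard error of about 0.15–0.2. The true changes should clear both thresholds comfortably, even if the array compresses the ratios somewhat. Among, say, 300 unchanged microRNAs, an unadjusted P < 0.05 alone would admit seven or eight in the downward direction, but the 1.5-fold requirement will remove most of those.

Your down-regulated list should contain all or nearly all ten true microRNAs, near the top and at roughly 2.5- to 3-fold lower. It may also include one or a few chance entries, typically weak signals close to the cutoff.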